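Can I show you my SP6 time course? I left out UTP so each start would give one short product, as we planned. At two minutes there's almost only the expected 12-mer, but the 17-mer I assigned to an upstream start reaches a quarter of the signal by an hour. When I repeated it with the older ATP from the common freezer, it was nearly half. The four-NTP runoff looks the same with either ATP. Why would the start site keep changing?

The start site probably isn't changing. My bet is that the 17-mer is your 12-mer reading through the first U position and stopping at the next. Trace UTP in the older ATP would explain why that stock gives more, and why it makes no difference with all four NTPs present. CTP also deaminates to UTP, which could supply the background with newer ATP. Slow misincorporation is the other likely contributor.

First check the template: readthrough predicts that the transcript needs U at position 13 and again at 18, exactly mimicking a start five bases upstream. Then run these side by side:

- Compare fresh, high-purity NTPs with the same mix spiked with roughly 0.1 and 1 µM UTP. More 17-mer at low UTP would support readthrough.
- Add 3′-dUTP to the old-ATP reaction. Trapping a 13-mer at the expense of the 17-mer would show that it passes through that position.
- If the starts use different first nucleotides, label with the 12-mer's, normally [γ-³²P]GTP, which marks only the 5′ end. Skip phosphatase and include an inactive-enzyme control. A labelled 17-mer contains readthrough RNA.
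- If they use the same one or it's still ambiguous, map the 5′ ends by primer extension on the runoff. A real upstream start should give a product five bases longer.

For clean 12-mer, use fresh NTPs in single-use aliquots and stop at two to five minutes. If readthrough persists, lower the NTP concentrations to reduce both contamination and misincorporation, or use a template ending at +12. Until you know its 5′ end, the 17-mer gives only an upper bound on upstream initiation, which may be zero.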